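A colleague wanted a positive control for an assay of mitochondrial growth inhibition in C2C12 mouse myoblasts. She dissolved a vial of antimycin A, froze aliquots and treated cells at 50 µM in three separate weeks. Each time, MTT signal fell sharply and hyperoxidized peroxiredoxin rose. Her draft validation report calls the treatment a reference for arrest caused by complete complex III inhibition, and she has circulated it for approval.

The report shows that this vial acts reproducibly, but its mechanistic label is premature. All three weeks used the same fermentation-derived material, and a dose above saturation leaves room for additional activities. In rat H9c2 cells, this concentration can halt division or leave it largely intact depending on the lot, with much the same peroxiredoxin signal. That has not been established for C2C12, so she should check directly.

The essential revision is to add two other lots, including another supplier's, and titrate all three beside vehicle within each repeat. She should confirm that respiration stays suppressed until harvest. Because cell enlargement can distort MTT, she also needs nuclear counts, expressed as log2(end count/start count), with EdU and Annexin V/7-AAD. One serum batch should serve for the comparison and a second for confirmation.

Each lot needs its own row in the report. The label can stand if all arrest growth when respiration is blocked, preferably with myxothiazol doing likewise. Should even one allow division during a sustained block, complex III inhibition alone cannot account for her control.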